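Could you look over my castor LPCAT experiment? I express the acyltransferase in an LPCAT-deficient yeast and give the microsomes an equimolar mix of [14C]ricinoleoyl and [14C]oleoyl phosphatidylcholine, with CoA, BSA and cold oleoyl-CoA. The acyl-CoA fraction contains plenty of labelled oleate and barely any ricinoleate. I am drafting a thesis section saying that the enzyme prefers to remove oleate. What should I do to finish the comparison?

Hold that conclusion until you have counted the chloroform phase, because the preference may be the reverse. Yeast thioesterases cleave ricinoleoyl-CoA about five times faster than oleoyl-CoA. Your BSA protects essentially only oleoyl-CoA, and the cold pool does not stop the loss, so transferred ricinoleate accumulates as free acid.

Repeat the incubation and extract with acetic acid and chloroform/methanol. Separate the chloroform lipids by thin-layer chromatography and count both free acids. Keep the denatured BSA with the aqueous phase, as it carries most of the acyl-CoA. Wash these three times with chloroform, then saponify, acidify, extract, separate and count.

For each fatty acid, add acyl-CoA and free acid dpm, subtract the corresponding empty-vector total, and divide by specific radioactivity. Compare those values in your thesis.

To exclude phospholipase activity, include a reaction with the CoA scavenger dithionitrobenzoic acid in excess over free thiols. Both products should almost vanish. The ricinoleoyl-CoA intermediate remains an inference, so support it by checking how each acyl-CoA survives with empty-vector microsomes at your BSA concentration.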